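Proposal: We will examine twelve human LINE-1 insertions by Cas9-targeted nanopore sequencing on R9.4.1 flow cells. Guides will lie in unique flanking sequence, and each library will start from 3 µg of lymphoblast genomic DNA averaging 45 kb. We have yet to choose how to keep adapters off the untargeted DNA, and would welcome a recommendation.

Review: Most readers will worry about cutting at LINE-1 copies throughout the genome, but your unique flanking guides dispose of that.

A subtler question is whether the usual treatment, dephosphorylation, leaves the background quiet enough. A partly disabled reactant can still dominate if there is enough of it. In amplified cDNA, the many surviving 3′ hydroxyls probably attach to adapters, which then occupy over half the pores.

That burden depends on the number of ends, which in picomoles is about three times the micrograms divided by the length in kilobases. Your input has about 0.2 pmol, a thirtieth of the figure for an equal mass of 1.5 kb cDNA. This is the material for which the standard method was designed.

Treat with heat-labile phosphatase for 30 minutes at 37 °C, inactivate for five minutes at 80 °C, and proceed to Cas9 cutting.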